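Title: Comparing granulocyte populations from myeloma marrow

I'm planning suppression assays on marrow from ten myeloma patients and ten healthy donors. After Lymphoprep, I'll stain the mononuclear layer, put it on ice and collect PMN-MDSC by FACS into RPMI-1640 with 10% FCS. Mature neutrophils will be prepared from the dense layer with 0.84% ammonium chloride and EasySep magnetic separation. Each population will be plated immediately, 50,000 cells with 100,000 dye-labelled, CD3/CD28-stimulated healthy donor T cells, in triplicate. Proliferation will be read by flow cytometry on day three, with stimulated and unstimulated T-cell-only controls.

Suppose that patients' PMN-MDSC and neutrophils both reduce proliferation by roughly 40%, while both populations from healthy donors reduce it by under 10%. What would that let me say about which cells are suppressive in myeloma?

Your two populations reach the plate by different routes, so it is worth asking whether staining, chilling and sorting weaken the PMN-MDSC relative to the magnetically isolated neutrophils. That would matter most if the sorted cells failed to suppress, or if you were interpreting a gap between the populations. Here they still reduce proliferation by 40%, and each patient population has a healthy counterpart prepared in the same way. Sorting could conceal some extra potency, but that would not undo the finding that both suppress.

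The opposite concern is that handling makes the neutrophils suppressive. Lysis and separation can activate them, dying granulocytes release arginase, and neutrophils can interfere with CD3/CD28 beads if that is your stimulus. The healthy cells face all of this at the same ratio and give under 10%, so a general assay artefact is far too small to explain 40%. Patient cells might react more strongly to these conditions, but with comparable processing times that would itself be a disease-associated difference. Plate-bound antibodies would avoid bead uptake specifically.

Carry-over of PMN-MDSC into the neutrophil preparation is also an unlikely explanation. The gradient separates them by the low density used to define them, and a small contaminating fraction would have to match the effect of a whole well of purified PMN-MDSC. That would require an assay saturated at very few cells, for which partial inhibition at one granulocyte per two T cells gives little reason.

You could say that, in myeloma marrow, both low-density PMN-MDSC and mature normal-density neutrophils suppress T-cell proliferation ex vivo, whereas their healthy counterparts do so only weakly. Suppression is therefore associated with the disease and extends beyond the PMN-MDSC fraction. Describe the effects as similar at this ratio and with these preparations, since claiming equal potency per cell would need a titration with matched isolation methods.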